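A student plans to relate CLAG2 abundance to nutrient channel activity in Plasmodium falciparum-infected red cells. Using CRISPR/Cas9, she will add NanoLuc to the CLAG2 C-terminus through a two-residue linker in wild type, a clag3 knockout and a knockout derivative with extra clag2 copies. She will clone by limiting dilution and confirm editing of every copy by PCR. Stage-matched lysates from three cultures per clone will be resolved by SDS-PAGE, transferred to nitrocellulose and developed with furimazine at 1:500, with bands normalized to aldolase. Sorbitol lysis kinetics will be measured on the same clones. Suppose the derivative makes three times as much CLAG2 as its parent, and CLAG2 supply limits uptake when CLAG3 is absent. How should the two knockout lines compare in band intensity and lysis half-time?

My first question is whether a luciferase can still report after SDS-PAGE, since furimazine needs a folded enzyme. NanoLuc is small, monomeric and robust, and it recovers activity as SDS is removed during transfer and washing. Recovery needn't be complete, because the same fusion on the same membrane should refold to a similar extent in each lane. With every copy tagged, unsaturated bands should track total CLAG2.

I also wonder whether the short linker could impair CLAG2 function. The tag would have to nearly disable the protein, or make another step limiting, to erase the difference. That seems unlikely for a small terminal fusion, particularly as the related CLAG3 tolerates C-terminal tags, and a partial penalty would apply to both lines. Comparing lysis with the untagged parents would show any such cost.

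I therefore expect the derivative to give roughly three times the aldolase-normalized band intensity of its knockout parent, at the same molecular weight, and to lyse faster in sorbitol. Half-time varies approximately inversely with permeability, so it should fall to about a third if channel number stays proportional to CLAG2, with a smaller reduction if partners such as RhopH2 or RhopH3 begin to limit assembly.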